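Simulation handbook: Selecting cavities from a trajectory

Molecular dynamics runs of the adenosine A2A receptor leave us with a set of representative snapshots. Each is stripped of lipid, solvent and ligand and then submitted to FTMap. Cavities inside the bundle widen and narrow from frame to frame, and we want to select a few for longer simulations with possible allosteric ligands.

Most people first filter for frames reaching 16 clusters. That soluble-protein benchmark discards real GPCR pockets, which can bind tightly at half that score.

1. Take each snapshot's top three from both FTMap and FTSite, because counts depend on competing cavities.
2. Merge neighboring hot spots sharing a cavity and reorder by their totals, since splitting can hide a contender.
3. Carry forward pockets qualifying by either program in any snapshot, because shape changes scores.
4. Try the same workflow on a known modulator site, since its support comes from experimental structures and false positives are unquantified.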